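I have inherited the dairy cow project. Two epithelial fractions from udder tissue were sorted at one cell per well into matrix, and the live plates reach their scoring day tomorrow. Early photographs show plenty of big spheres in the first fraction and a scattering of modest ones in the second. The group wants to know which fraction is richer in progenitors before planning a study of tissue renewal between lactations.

Most people would count spheres and declare the first fraction richer. But I can only see a clone once it is big enough, and the second fraction seems to grow small. Equal progenitor frequencies could produce these very photographs, even with blinded scoring.

I therefore need to test the wells that look blank too. Tomorrow I will record what is visible, leave everything unfixed, and dissociate every well separately. Each harvest goes into its own adherent colony assay, under conditions that support both bovine fractions. I will plate all of a small or invisible clone and a known share of a large one.

Frequency will be wells yielding epithelial colonies divided by wells assayed. Output per clone will be colonies divided by the share plated, and I will report its median and spread separately.

Inspection can miss about half of mouse luminal progenitors, but that estimate rests on one culture system and may not hold for cattle. Tabulating visibility against colony yield for each fraction will tell me our own undercount.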